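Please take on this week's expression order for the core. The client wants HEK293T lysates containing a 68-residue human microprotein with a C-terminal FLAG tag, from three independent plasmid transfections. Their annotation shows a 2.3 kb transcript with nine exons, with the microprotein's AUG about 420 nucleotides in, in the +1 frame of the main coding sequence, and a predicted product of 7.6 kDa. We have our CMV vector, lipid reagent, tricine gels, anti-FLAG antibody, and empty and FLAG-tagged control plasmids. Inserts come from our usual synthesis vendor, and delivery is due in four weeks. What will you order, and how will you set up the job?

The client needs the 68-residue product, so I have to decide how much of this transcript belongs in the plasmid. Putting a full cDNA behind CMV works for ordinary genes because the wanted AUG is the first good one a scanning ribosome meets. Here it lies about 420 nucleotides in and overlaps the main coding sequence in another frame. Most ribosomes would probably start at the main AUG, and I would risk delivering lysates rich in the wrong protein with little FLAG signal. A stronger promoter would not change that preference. That argues for removing the competing AUGs, but does it require discarding the sequence around them? Those are separate changes, and synthesis lets me make either. No general principle predicts that the surrounding sequence would help. It has been found experimentally that an overlapping microprotein can be undetectable behind a short vector leader and readily made behind its own. How often this happens is unclear, as the evidence is slight, so I'll treat it as a risk worth one extra insert.

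I'll order the FLAG-tagged 68 codons in two forms, one preceded by GCCACC and one by all the native upstream sequence with its AUGs mutated. Both should be in our CMV vector within two weeks. A pilot tricine blot from transfected HEK293T cells will decide between them, with a band expected near 8.6 kDa. The stronger plasmid will then supply three independent 48-hour lysates, prepared alongside empty and FLAG controls and delivered with the blot and construct map.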